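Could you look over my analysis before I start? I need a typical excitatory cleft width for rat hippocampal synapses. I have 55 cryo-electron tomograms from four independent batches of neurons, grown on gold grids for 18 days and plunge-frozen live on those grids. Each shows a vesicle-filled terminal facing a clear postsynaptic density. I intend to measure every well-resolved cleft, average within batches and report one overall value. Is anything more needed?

Your plan is sound. Extra care is needed when terminals have been torn from tissue by homogenization. Those left with only an open patch of postsynaptic membrane can have clefts roughly 30% too wide despite a convincing density, so they must be measured apart from those with a sealed compartment. Your neurons were frozen alive where they grew, which means each postsynaptic membrane still belongs to a whole cell. You can average as intended.

1. Select clefts in which both membranes are resolved, using criteria fixed before measuring.
2. Take density profiles perpendicular to the membranes at several positions along the postsynaptic density, and average them into one width per synapse.
3. Keep the same landmarks throughout and state them. Distances between bilayer centers run about 4–5 nm larger than the gap between facing surfaces.
4. Calculate each batch's mean, then report the mean and standard deviation of those four values, along with the synapse counts.

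Describe the result as the cleft width of intact excitatory synapses in culture.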